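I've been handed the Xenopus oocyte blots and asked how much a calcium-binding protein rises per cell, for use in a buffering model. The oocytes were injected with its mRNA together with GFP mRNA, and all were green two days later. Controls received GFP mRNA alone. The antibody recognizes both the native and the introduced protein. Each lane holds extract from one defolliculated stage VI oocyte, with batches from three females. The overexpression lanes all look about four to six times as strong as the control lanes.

Can I read these ratios as per-cell values? The time to worry is when a lysate pools many cells. A reporter can be present in all of them while the protein of interest accumulates in a minority, and the band then blends high cells with unchanged ones. With a piece of tissue, I would stain for the protein and count the responders before assigning the ratio to any cell.

But each of these lanes is one oocyte, stripped of its follicle cells. That is a single cell, and the antibody detects the very protein I care about. An oocyte that failed to accumulate it would show up as a lane at control level, and none does. I am not relying on GFP or on an average across cells, so I can do ordinary densitometry.

First, I'll choose an unsaturated exposure and confirm that the bands fall within the linear range of detection. Clipped bands would make the increase look smaller than it is.

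Second, I'll subtract local background from each band and normalize to the loading control.

Third, I'll divide each oocyte's value by the mean of the GFP-only oocytes from the same female on the same blot. Because the antibody sees both forms, this gives total protein relative to the normal level in that batch.

Fourth, I'll plot every oocyte, calculate a mean for each female, and summarize across females. The females are my biological replicates, and with only three I should show their separate means alongside the overall estimate.

Finally, I'll pass the measured ratio to the buffering model as the per-cell increase, and also run the lowest and highest oocyte values to show how much the ordinary spread matters.

There is no reason to section and stain these oocytes or to adjust for a responding fraction. If densitometry bears out the look of the blots, I'll report about fivefold per cell.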